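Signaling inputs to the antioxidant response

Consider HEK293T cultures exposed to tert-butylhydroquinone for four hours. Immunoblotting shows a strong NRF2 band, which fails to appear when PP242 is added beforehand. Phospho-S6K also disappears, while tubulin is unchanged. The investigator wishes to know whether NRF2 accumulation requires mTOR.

A requirement for mTOR should hold however the kinase is inhibited. Yet in this line, Torin1, rapamycin and starvation can all spare an induction that PP242 prevents. Neither NRF2's short half-life nor the loss of phospho-S6K establishes dependence.

Repeat the experiment with vehicle, PP242, Torin1 (initially 250 nM), rapamycin (20–100 nM), and serum and amino acid deprivation, each with and without activator, under equal oxygen. Torin1 carries the most weight because it is chemically distinct from PP242 and inhibits mTOR more completely than rapamycin. Titrate the two active-site inhibitors to equal suppression of phospho-S6K and phospho-4E-BP1.

Calculate induction as stimulated minus unstimulated NRF2/tubulin, and test each treatment's induction against vehicle's. If PP242 alone blocks it, report a probable off-target effect. If Torin1 agrees, confirm mTOR's role genetically. Investigate mechanism afterward.

The discrepancy lacks genetic confirmation or a known alternative target, and findings vary among laboratories, so verify it with the activator in use.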